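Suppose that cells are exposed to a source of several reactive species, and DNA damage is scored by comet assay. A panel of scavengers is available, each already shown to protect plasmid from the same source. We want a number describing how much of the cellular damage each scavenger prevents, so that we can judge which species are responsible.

Begin with what contributes to a score. Below the assay's ceiling, cells exposed in vehicle show approximately V = V₀ + D, where V₀ is their unexposed baseline and D is the damage from exposure. A scavenger preventing a fraction P gives S = S₀ + (1 − P)D, where S₀ is the score with scavenger alone. Therefore:

S − V = (S₀ − V₀) − PD

Comparing exposed samples thus measures protection only if the baselines agree. Plasmid cannot guarantee this, having no membranes, metabolism or nucleases. Carboxy-PTIO shields plasmid, yet can push S₀ to around 60% in lymphocytes, where the score stays after plasma exposure. This figure has limited support and no established mechanism, and the compound appears benign or protective in certain other cells and assays. You must therefore measure S₀ yourself.

1. Test every scavenger and solvent on unexposed cells at the intended concentration, embedding, incubation time and temperature. Include buffer and a positive control.
2. Where damage exceeds buffer by more than replicate scatter, use less reagent or less time, and verify that plasmid is still protected. Replace any scavenger that cannot meet both conditions.
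3. Measure scavenger and matched vehicle at zero and several exposure times, below saturation, in three or more independent experiments.
4. Inspect the raw curves. A high, level curve indicates reagent damage. A normal start with a reduced slope indicates protection. Overlap with vehicle throughout indicates none, and only this justifies investigating uptake, depletion or an uninvolved target.
5. For low, similar baselines, solve the equations to obtain P = 1 − (S − S₀)/(V − V₀). The restriction matters because a toxic scavenger with S = S₀ would falsely yield P = 1.
6. Confirm the attribution by direct measurement or a chemically unrelated scavenger, since most have several targets.

If S₀ is unknown or high, report the cellular role as undetermined, flag reagent damage as a confounder, and confine plasmid conclusions to naked DNA.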